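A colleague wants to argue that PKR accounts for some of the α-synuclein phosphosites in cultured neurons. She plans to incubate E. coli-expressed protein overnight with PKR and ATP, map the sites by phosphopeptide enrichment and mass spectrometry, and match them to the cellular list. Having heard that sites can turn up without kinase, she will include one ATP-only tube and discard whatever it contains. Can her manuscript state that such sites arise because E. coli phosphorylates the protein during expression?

No, she can offer that only as one candidate. About half the sites identified with PKR on this substrate also appear with ATP alone, but a contaminating kinase, carryover or false assignments could explain them as well as the host could. Laboratories also get different results, so she needs to establish what her own batch does.

Her single tube would miss roughly half the shared sites, because detection is intermittent. Discarding what it does catch could also lose real targets. I recommend these changes.

1. Prepare at least three separate reactions with PKR and three without, all containing ATP and the same substrate batch.
2. Spike each with equal β-casein, then digest, enrich, measure and search them identically. Inject a blank and the controls first, and tabulate how often each site appears in each condition.
3. If the controls contain sites, start by trying a quantitative comparison. Extract each phosphopeptide's peak area in every run, even where it was not identified, and normalise to β-casein. Require a rise with PKR that exceeds the scatter between replicates. Absence alone is weak evidence, since a site detected one time in three escapes three independent controls about 30% of the time.
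4. Confirm the sites central to her argument independently. One option is to compare radiolabelled ATP incorporation into wild-type protein and alanine mutants, alongside kinase-only reactions. This counts only new phosphate, although losing one real site among many may hardly dent the signal.
5. To investigate where any control signal originates, analyse no-ATP and phosphatase-treated substrate.

With clean replicated controls, she can assign reproducible sites to the PKR preparation. Otherwise, she should match only the sites that rise to her neuronal list, call the others possible targets, and describe the control sites as “detected without added kinase”.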